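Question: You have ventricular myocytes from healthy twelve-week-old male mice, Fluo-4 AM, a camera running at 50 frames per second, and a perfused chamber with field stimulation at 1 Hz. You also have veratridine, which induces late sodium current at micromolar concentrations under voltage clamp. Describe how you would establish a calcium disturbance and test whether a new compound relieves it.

Model answer: The only potency given describes a molecular target, whereas the endpoint is a threshold in a whole, repeatedly active cell. Wherever small effects add up over time, such a threshold can be crossed with very little of the target engaged.

Here nothing fixes the voltage or dialyses the cytoplasm. A few persistently open channels probably lengthen each depolarisation and admit extra sodium, until sodium/calcium exchange has shifted enough to overload the cell with calcium. A micromolar dose would therefore overshoot, leaving hypercontracted cells that no compound could rescue.

The useful concentration has to be found empirically. In these cells about 20 nmol/L, a hundredfold or more below clamp doses, can trigger unpaced transients within minutes, while higher doses overload them irreversibly. That figure rests on limited evidence, so I would treat it as the start of a titration. Using only cells with a regular baseline, I would log the stimuli and count peaks that don't coincide with them, raising the dose slightly if there were none and lowering it if hypercontracture threatened. At a dose giving sustained events in surviving cells, I would record baseline, veratridine, veratridine plus compound, and veratridine again, each for over two minutes, and compare counts from the final 50 seconds within each cell.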